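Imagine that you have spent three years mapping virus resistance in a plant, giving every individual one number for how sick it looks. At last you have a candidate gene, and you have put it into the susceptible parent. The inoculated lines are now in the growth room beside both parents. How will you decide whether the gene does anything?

You will be tempted to look for plants as healthy as the donor. But you moved only one gene, and it might remove ninety percent of the virus and most yellowing while the leaves curl as ever. Your single number would mostly report the curling. So give each symptom its own blind score, compare each with the susceptible parent, and measure viral load. Less virus plus one milder symptom, repeated across independent lines, is resistance, though incomplete. We know too little to predict which symptom will respond, so see which follows your load measurements.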